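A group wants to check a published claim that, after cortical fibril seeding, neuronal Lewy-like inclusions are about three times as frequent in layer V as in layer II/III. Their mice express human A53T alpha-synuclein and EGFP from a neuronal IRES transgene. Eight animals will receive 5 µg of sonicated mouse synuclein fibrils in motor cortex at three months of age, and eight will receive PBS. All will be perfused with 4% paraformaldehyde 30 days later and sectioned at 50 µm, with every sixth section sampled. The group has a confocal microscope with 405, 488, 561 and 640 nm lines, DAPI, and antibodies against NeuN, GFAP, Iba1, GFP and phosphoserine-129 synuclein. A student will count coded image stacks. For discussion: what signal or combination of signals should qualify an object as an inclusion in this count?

We would naturally start with phosphoserine-129, since Lewy-like inclusions are rich in it. But does positivity alone mean aggregation in these mice? They express transgenic A53T synuclein, and soluble synuclein can also be phosphorylated, giving diffuse cytoplasmic or nuclear staining without seeding. If transgene expression differs between layers, we could get a threefold difference by counting expression. Coding the stacks would not prevent that, so we need shape and a background reference as well, and our PBS animals supply the reference.

Should we require EGFP too? It reports transgene expression and says nothing about aggregation. Mouse fibrils can also seed endogenous synuclein in EGFP-negative neurons, so requiring it could discard real inclusions unevenly across layers. NeuN is the better test of neuronal identity.

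Could we be counting the inoculum? Assuming these are ordinary recombinant fibrils, they start unphosphorylated, so that is a small concern. Glial deposits and passing neurites could mislead us in a projection, but checking that an object lies inside a NeuN-positive soma through successive optical planes deals with both, without GFAP or Iba1. The channels also fit, with DAPI at 405, EGFP at 488, NeuN at 561 and phosphoserine-129 at 640.

So we will count a compact or skein-like phosphoserine-129 deposit in the cytoplasm of a NeuN-positive cell, outside the DAPI-stained nucleus, whatever its EGFP status. Diffuse or purely nuclear staining will not qualify. Before counting, we fix size and intensity thresholds that exclude the diffuse signal in both layers of PBS cortex, then apply them to both groups. We score each neuron once and report the fraction of neurons affected in each layer. We can be fairly confident that this measures Lewy-like pathology, although it does not prove the deposits are fibrillar.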